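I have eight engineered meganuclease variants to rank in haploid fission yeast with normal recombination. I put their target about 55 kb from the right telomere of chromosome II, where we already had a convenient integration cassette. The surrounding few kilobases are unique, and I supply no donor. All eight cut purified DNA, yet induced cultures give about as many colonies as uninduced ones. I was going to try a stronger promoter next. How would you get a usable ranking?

Move the target to an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. At your present site, cutting may simply be harmless. If the tip carries nothing essential, it can be lost while degradation runs inward, even some 20 kb, to a repeat that recombines with another chromosome end. Locally unique sequence does not prevent this. The healed chromosome has no target, so a stronger promoter would not help.

1. Pilot active and inactive enzymes at both sites. Measure cutting in the first hours by qPCR across the target, normalized to an uncut locus. Efficient cutting with normal plating rules out survival as a readout there.
2. Once the internal site proves lethal, divide induced by uninduced colony-forming units, then divide by that ratio for a no-site control. Lower values mean greater activity.
3. Shorten induction if variants tie at the bottom.

This rescue has been characterized at very few loci. Check yours by mapping several survivors with PCRs extending tens of kilobases inward and sequencing the junctions.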